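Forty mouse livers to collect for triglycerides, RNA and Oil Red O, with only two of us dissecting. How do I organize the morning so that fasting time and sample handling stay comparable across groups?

Run the mice in small blocks balanced across groups, and stagger food removal so that each has the same fast. I would do twenty on each of two mornings, with every group split evenly between days. At six minutes per mouse, that keeps collection within two hours and limits circadian drift.

For a four-hour fast, remove food cage by cage from 07:00 and collect from 11:00 to 13:00. Move mice into clean cages with water and inedible bedding, since crumbs undermine the fast. Randomize the order within blocks, or rotate cages between groups if cagemates share a treatment. If it must be one day, keep the same staggering over four hours and add a short catch-up gap every ten mice.

The day before, label coded tubes and moulds, print the timetable and arrange liquid nitrogen and dry ice. Keep the same roles throughout: one person weighs and euthanizes the mouse and removes the liver, while the other weighs, divides and freezes it. Start the next mouse only when the bench is ready, and keep waiting animals outside the dissection room.

Remove the gallbladder, blot and weigh the liver, then take each sample from a fixed position in the left lateral lobe. Snap-freeze 20 to 30 mg for RNA first, ideally within three minutes of death, followed by 50 to 100 mg for triglycerides, which you can weigh frozen later. For Oil Red O, freeze a 3 mm slice in OCT over dry ice-cooled isopentane. Freeze spare liver too, and store everything at −80 °C.

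If embedding slows you down, fix the slices overnight in cold 4% formaldehyde, then sink them in 30% sucrose and embed in OCT later. Avoid ethanol and paraffin processing, which remove the lipid.

Record the actual times of food removal, death and freezing, and include block in the analysis. Keep those balanced blocks for extraction and staining too, so that batch never coincides with group.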